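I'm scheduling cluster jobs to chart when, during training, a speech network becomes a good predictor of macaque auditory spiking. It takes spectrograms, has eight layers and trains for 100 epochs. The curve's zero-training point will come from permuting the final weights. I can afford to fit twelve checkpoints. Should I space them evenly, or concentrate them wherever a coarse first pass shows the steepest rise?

One point on your time course is manufactured differently from all the others. In any such series, an offset caused by the preparation looks like change over time.

Your permuted model isn't a state that training ever passes through. It has the final weights' magnitudes, which probably saturate units when misassigned, and it can lose stimulus information that the true starting network preserves. If it does, the curve would begin too low and leap at the first real checkpoint. You would overstate early learning and spend your jobs chasing that leap.

Anchor the curve with default initialization instead, using several seeds, the same preprocessing and no trained normalization statistics. Queue those fits first, along with a regression directly on the input spectrogram at the same lags. The shallow untrained layers should roughly equal it. When they do, run your coarse pass and put the remaining checkpoints where the gain over that starting point changes fastest.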